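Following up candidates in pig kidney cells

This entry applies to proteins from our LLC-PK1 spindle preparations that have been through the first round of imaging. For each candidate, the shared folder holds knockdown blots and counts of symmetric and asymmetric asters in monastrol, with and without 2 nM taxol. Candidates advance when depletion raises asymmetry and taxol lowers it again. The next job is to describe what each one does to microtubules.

1. Log the candidate as affecting spindle microtubule dynamics, and leave its direction blank. Writing "inhibitor" could reverse its role, because removing an assembly promoter can produce identical counts, including the rescue.

2. Put depleted and control cultures on ice for an hour, add warm medium, and fix at intervals. Measure prometaphase spindle volumes from z-stacks. Delayed recovery suggests that the candidate supports assembly. Always fix a time-zero sample, since cold-resistant remnants give a head start.

3. Combine 1 µM purified candidate, 1 mM GTP and 2.5–5 µM tubulin at 37 °C. Buffer and BSA controls must stay unassembled to reveal promotion, whereas testing inhibition requires enough tubulin for them to assemble. Read absorbance at 340 nm and look for filaments, because aggregates also scatter light.

4. Fill in the direction when steps 2 and 3 agree, whatever the asters suggested. Comment on plus-end speed only after tracking mitotic EB3 comets, as bulk readouts also reflect nucleation and stability.

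5. Record whether the asters predicted the answer. This precaution comes from limited HeLa evidence and findings vary between laboratories, so it needs checking in pig cells.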